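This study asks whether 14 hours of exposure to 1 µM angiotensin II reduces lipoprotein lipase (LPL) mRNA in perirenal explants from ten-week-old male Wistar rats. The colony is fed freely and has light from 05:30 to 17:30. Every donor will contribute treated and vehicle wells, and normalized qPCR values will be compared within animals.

Collection will begin at 11:30, six hours after lights-on, with food available to the end. Feeding alone does not ensure a response. LPL suppression tracks phospholipase C β4 abundance, appearing in fat taken at mid-light or lights-off but not at lights-on or mid-dark. An 08:00 start is untested and close to an unresponsive time, so it would risk a false negative. As support for this schedule is limited, we will first compare treated-minus-vehicle ΔCt between 05:30 and 11:30 collections, where ΔCt is LPL Ct minus reference Ct.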